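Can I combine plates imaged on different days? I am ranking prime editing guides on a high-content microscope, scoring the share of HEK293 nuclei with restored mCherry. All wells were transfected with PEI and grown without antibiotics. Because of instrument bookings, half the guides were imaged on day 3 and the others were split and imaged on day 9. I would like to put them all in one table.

No, compare matching days only. Even a permanent, harmless edit tends to become rarer after day 3, which penalizes your later plates. PEI toxicity is the suspected cause, though unproven. To check, image one guide every three days, alongside a 1:1 mixture of sorted, recovered red and dark cells. If only the transfected wells decline, that implicates delivery. A gentler reagent or a selectable editor will preserve more positives. Should you integrate the editor, use CAG instead of CMV, and verify expression before discarding any low-scoring guide.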